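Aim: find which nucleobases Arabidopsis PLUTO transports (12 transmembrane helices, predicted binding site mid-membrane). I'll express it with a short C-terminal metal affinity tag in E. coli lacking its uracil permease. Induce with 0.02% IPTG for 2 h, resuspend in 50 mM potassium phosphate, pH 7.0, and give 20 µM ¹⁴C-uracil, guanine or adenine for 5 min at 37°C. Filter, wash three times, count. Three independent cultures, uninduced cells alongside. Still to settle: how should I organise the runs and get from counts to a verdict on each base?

During two hours in roughly 0.8 mM IPTG, each cell inserts PLUTO into its inner membrane. The tag could in principle disturb folding or movement, but it is short, is translated last and lies outside the membrane, away from the predicted binding site. It would have to nearly abolish activity or alter selectivity to change a verdict, and neither is likely.

After resuspension, the cell lives on its reserves while maintaining the proton gradient that drives uptake. A short wait is harmless, but a long one in a dense, poorly aerated suspension drains that gradient. Promptly assayed cells with matched waiting times should remain competent.

When label arrives, uracil has little access except through PLUTO. Adenine and guanine can also enter through native purine permeases, and salvage enzymes trap all three as nucleotides, which survive quick washes. Purine backgrounds will therefore be higher, but they can be subtracted unless the controls consume much of the label. An induced empty-vector control accounts for IPTG effects and reveals leaky expression in uninduced cells.

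The plan should identify the transported bases. Split each culture into induced and uninduced halves, match their densities and test all three bases, alternating the halves, rotating base order and staggering starts so that each sample gets five minutes. Include the empty vector, zero-time filter blanks and a counted aliquot of each substrate mix. Use a brief pilot time course to choose a density that consumes less than about 10–20% of the label. Subtract blanks, convert counts to dpm, and divide by specific activity and cell amount to obtain pmol per mg protein in five minutes. Calculate induced minus uninduced uptake for each culture, and call a base transported when the three paired differences are reliably positive and uptake also exceeds the empty vector. Otherwise, report no detectable transport above that base's background.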